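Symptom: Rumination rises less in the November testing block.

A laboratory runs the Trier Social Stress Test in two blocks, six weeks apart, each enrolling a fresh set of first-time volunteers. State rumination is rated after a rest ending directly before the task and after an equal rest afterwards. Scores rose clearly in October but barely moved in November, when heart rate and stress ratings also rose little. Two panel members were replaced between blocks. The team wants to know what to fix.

Treat this as a probable weakness in how the stressor was delivered, and audit the sessions.

A fading rumination response needs a different reading when the same people return for another exposure. Their reliable increases over an early baseline can almost disappear while heart rate and distress still rise, and both early and immediate baselines must be checked before declaring failure. November's volunteers, however, had never done the task, and their baseline directly preceded it. Neither repetition nor a decline during preliminary tasks can explain their scores.

Watch session recordings, if available, or observe a rehearsal. Check that panel members keep neutral expressions, withhold encouragement, follow the script and enforce restarts after arithmetic errors. Verify the timings and camera placement. Compare the blocks on trait rumination and baseline scores too, since recruitment may have shifted.

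Retrain the panel wherever delivery has drifted, then pilot with new volunteers, measuring rumination itself. Analyze the existing pre-to-post changes as usual, with block in the model, and report any deviations.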